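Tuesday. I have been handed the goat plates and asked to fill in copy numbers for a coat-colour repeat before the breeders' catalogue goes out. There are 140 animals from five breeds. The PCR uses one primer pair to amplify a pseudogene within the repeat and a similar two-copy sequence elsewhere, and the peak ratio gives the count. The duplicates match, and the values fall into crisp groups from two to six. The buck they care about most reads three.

Those crisp groups only show me precision. I am counting copies that amplify, and a primer-site variant, quite plausible in a pseudogene, could hide one completely. A four-copy buck would then read three every time, so rerunning him settles nothing. I will enter "3 detected, 4 not excluded" and label the whole column as unconfirmed single-assay counts, raising none. Next I will run two more assays with non-overlapping primer sites and different references, including the best-clustered animals. I don't know how common dropout is in these breeds, so I will look for animals reading one lower in one assay.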